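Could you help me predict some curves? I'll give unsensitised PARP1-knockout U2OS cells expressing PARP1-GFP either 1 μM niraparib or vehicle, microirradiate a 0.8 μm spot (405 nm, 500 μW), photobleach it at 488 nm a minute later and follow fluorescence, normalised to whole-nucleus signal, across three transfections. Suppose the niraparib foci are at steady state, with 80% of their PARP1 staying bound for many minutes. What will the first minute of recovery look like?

Bleaching a bright focus destroys some of the nucleus's total GFP, so even freely exchanging PARP1 could appear to recover incompletely. Your whole-nucleus normalisation corrects for that loss, along with fading during imaging, so the plateau should be a fair measure of the exchanging fraction.

With niraparib, expect a small, quick rise followed by an almost flat line. Free PARP1 will refill a spot this size within roughly a second or a few seconds, and any briefly bound molecules should exchange over seconds to tens of seconds. Together they restore about 20% of the bleached signal. The other 80% stays dark and in place, and at steady state there is no net recruitment to hide it. If you bleach from 1.0 to 0.2, the trace should level off near 0.36, with only a slight upward creep by 60 seconds.

Vehicle foci should recover much further, because automodified PARP1 leaves and is replaced, although their plateau may sag as the foci disperse.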